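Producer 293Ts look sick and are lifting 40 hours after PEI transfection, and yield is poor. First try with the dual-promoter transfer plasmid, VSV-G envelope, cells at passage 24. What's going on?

My best bet is PEI toxicity on top of normal VSV-G damage. Some fusion and rounding by 40 hours is expected even in good preps, but heavy lifting with poor yield suggests the cells are failing too early. These are the causes I'd consider, in order:

1. The transfection was too harsh. For a 10 cm dish, use 10 to 15 µg of endotoxin-free DNA in total, with PEI at 2:1 to 3:1 by mass, on cells at 70 to 80% confluence. Change the medium after 6 to 16 hours.

2. There was too much VSV-G. Large syncytia are the giveaway. Keep the envelope plasmid to about 10 to 15% of total DNA.

3. The cells were in poor shape. Passage 24 isn't necessarily a problem, but past overgrowth or mycoplasma would be. Test them, and thaw an earlier vial.

4. The new construct is responsible. A toxic gene product may need a weaker or inducible promoter. If either promoter points against the vector transcript, it can generate double-stranded RNA and cut yield, which cotransfecting Nodamura virus B2 or adenovirus VA RNA may relieve.

To separate these, run one six-well plate with untransfected cells, a known good GFP vector with full packaging mix, your vector with full mix, and yours without VSV-G. Keep total DNA equal, look at 24 and 48 hours, and titer the two complete preps. If both struggle, suspect the shared conditions or cells. If omitting VSV-G restores health, try less of it. If only your construct does badly, check it by whole-plasmid sequencing and make a fresh prep. Should that fail, move to one promoter with a 2A linker, or split the genes between two vectors.

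For the next run, coat the dishes with poly-D-lysine and add warm medium gently down the wall. Harvest at 48 hours, and skip the later collection if the monolayer has gone.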